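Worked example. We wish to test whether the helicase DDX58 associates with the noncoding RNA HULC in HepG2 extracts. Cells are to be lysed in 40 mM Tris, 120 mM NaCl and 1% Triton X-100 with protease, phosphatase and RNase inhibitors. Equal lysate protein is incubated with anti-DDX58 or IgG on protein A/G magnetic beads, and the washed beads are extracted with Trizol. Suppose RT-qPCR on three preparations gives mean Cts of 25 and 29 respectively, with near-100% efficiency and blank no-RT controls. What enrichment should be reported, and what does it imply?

At near-100% efficiency, each cycle represents a doubling. HULC crosses the threshold 29 − 25 = 4 cycles earlier in the anti-DDX58 sample, so that sample contains 2⁴ = 16 times as much template. Equal lysate inputs make the comparison fair, and the blank no-RT controls show that the signal comes from RNA.

Could HULC simply have been carried along during the precipitation? Some RNA always sticks to beads and antibodies, but the IgG sample has the same beads, lysate and washes, so its Ct of 29 already measures that background. For general stickiness to explain the result, one antibody preparation would have to trap sixteen times as much as the other across three experiments, which is unlikely with matched handling. DDX58 may well bind other RNAs too, but that would not undo its association with this one.

We report about 16-fold enrichment of HULC over IgG, which supports an association, direct or within a complex, between DDX58 and HULC in HepG2 extracts.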